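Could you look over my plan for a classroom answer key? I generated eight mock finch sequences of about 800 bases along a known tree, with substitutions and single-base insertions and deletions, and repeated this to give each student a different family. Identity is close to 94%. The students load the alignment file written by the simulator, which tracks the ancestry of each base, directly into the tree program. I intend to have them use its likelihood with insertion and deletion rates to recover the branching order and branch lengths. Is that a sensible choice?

Yes, it is. The thing I check before recommending that likelihood is where the columns came from. When an aligner such as ClustalW builds them, it can pack unrelated bases together, and the model explains those columns with invented events. Even at your level of identity, that can leave it slightly worse at topology than treating gaps as missing.

Your students use the simulator's own record of ancestry, so every column is homologous by construction and there is no alignment error to allow for. Your indels are also one base long, which suits a model that treats columns independently. Go ahead as you intended.

1. Have the students load the files as supplied, keeping all gapped columns, since these carry real information about the tree.
2. Have them select the substitution model you simulated under, or the closest available, and turn on the insertion and deletion terms.
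3. Have them search for the maximum-likelihood tree, optimizing branch lengths and either estimating the rates or entering your known values.
4. Ask them to bootstrap the columns to see how well each grouping is supported.
5. Mark the topology by checking whether its splits match those of the generating tree, with both treated as unrooted.
6. Mark the lengths by scaling each tree to a mean branch length of one and computing the branch score distance between them. Smaller is better.

You can expect the correct topology somewhat more often than if the gaps were ignored. Some students will still miss a short internal branch, because 800 bases may contain few changes along it. For that reason, run each family yourself and put both the generating tree and your inferred tree in the key, so that nobody loses marks for sampling noise.

There is no need to add a realignment test, because the exercise contains no alignment step for it to imitate.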